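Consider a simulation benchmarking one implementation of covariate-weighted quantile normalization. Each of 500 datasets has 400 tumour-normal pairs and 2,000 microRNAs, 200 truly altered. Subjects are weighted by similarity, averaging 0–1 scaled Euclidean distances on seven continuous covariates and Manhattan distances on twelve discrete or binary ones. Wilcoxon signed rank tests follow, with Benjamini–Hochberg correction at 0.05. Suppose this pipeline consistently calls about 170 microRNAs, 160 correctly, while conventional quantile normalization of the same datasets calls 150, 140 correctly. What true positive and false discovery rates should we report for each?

Quantile normalization replaces each sample's ranked values with the corresponding values from a reference distribution. The conventional method uses one reference for everyone, whereas the weighted method builds one for each subject, drawing most heavily on subjects with similar covariates. We then test the paired differences and, because the data are simulated, check every call against the truth. The true positive rate is the fraction of truly altered microRNAs that we recover, and the false discovery rate is the average fraction of our calls that are wrong.

We might wonder whether the choice of distances affects these rates, since another metric could change which subjects count as similar. That would matter if we were claiming a performance for every possible weighting scheme. Here we are benchmarking one implementation, and its distances are part of its definition. Both methods also see the same 500 datasets, so we can compare their counts directly.

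For the weighted pipeline, we recover 160 of the 200 altered microRNAs, giving a true positive rate of 80%. The other 10 of its 170 calls are false, giving a false discovery rate of about 5.9%. For conventional normalization, we recover 140 of 200, giving a true positive rate of 70%, and 10 of its 150 calls are false, giving a false discovery rate of about 6.7%. For the final table, we calculate these proportions within each dataset and average them, which should give nearly the same figures because the counts are consistent.

We therefore report about 80% and 5.9% for the weighted method, against 70% and 6.7% for the conventional one, with both false discovery rates slightly above the nominal 5%. In this simulation, weighting finds about 20 more real changes per dataset, a gain of ten percentage points, with no increase in false calls.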